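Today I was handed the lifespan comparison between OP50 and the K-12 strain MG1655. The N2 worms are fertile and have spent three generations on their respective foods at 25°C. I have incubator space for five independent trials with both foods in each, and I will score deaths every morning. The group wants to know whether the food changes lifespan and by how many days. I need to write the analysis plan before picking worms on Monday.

My reflex is logrank, but when should these foods matter? At this temperature I expect most of the difference before roughly day 10 of adulthood, with the OP50 survivors catching up later. Those late deaths could leave logrank nonsignificant even if the means are nearly two days apart.

I will therefore commit now to generalized Wilcoxon, which weights early deaths more: `survdiff(Surv(day, dead) ~ food + strata(trial), data = n2, rho = 1)`. I will show `rho = 0` beside it, without promoting whichever looks better.

The question about days needs its own estimate. I will subtract the Kaplan-Meier means, give a confidence interval, and list the ages at 75% mortality. I must not turn a large logrank p-value into a claim that any effect is small.

My expectation about timing rests on one laboratory's work, so I should check it. I will average daily −ln(1 − deaths/number at risk) over trials and plot it by age on a log axis. If an early gap recurs and closes, I can claim reduced early mortality, though that would not demonstrate slower aging.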